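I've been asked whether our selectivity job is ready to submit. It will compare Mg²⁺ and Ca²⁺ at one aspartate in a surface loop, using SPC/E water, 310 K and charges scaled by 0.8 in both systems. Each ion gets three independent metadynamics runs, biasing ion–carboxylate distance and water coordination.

Most people would ask about sluggish dehydration, but we already bias water coordination. I'm less easy about two unlike things sharing one inherited number. Whichever is further from its own proper value gets misjudged. Mutant Pseudomonas bacteria can seem to have lost indole's protection against an antibiotic when they merely need a different dose from their parent.

Our fixed dose is 0.8. At a single carboxylate it serves Mg²⁺ acceptably but can underbind Ca²⁺, probably because bound calcium keeps more of its charge. All three repeats could agree on a magnesium preference of about 3 kJ/mol that we had manufactured ourselves.

So it isn't ready. I'll first match each ion to its experimental acetate affinity, trying 0.80 for Mg²⁺ and 0.85 for Ca²⁺, with the partner scaled likewise and the system neutral. Then I'll run the loop and report its selectivity beside acetate's.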